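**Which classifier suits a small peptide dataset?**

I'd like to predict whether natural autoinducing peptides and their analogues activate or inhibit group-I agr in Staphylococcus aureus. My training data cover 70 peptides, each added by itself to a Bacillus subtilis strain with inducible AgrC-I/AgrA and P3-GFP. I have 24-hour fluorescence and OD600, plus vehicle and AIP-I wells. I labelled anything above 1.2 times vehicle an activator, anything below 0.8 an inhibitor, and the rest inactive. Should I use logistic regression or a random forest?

**Best answer**

Most people would cross-validate both and keep the winner, but that only measures how well they learn your labels, and some of yours may be backwards. Peptides that inhibit agr in S. aureus can activate it in B. subtilis. Expect AIP-III, an established group-I inhibitor, to produce some 70% of the AIP-I response, so your rule would call it an activator. Rebuild the labels first.

1. Find your window. Let F be blank-corrected fluorescence divided by OD600, and measure it in uninduced cells, induced cells with vehicle, and induced cells with saturating AIP-I. Basal AgrA activity can leave the last two only about twofold apart. If background is high, check an AgrA-only strain and titrate the inducer, then recheck growth and inhibitor responses.

2. Run several known inhibitors alone. AIP-II will probably fall below vehicle, while AIP-III should land nearer AIP-I. Your thresholds would put them in opposite classes.

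3. Score each peptide as (F_peptide − F_vehicle)/(F_AIP-I − F_vehicle), without clipping negatives. Native inhibitors can reach roughly 0.5 to 0.7, so positive scores are provisional.

4. Compete all 70 against AIP-I, including your activators. This will do the most for your labels. A peptide that raises F alone but lowers it in competition is a partial agonist here and may be a native inhibitor. You could pilot 1 µM peptide against 200 nM AIP-I, although those doses come from the S. epidermidis version of the reporter.

5. Collect dose–response curves if you also want to predict strength. Quite different agonists can look identical at one high concentration.

6. Verify important labels, especially the partial agonists and your test set, in an S. aureus reporter. Moving the whole operon into B. subtilis won't do, as AIP-III can fail to inhibit there too.

Most peptides should keep their direction, but the evidence is limited, and the known exceptions are natural AIPs and close analogues like yours. Once the labels are sound, start with regularized logistic regression.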